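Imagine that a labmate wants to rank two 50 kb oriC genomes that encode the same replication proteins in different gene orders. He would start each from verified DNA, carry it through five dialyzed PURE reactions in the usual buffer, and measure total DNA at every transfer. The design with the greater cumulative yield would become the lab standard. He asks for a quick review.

Rounds three to five fall after the point where smaller DNA byproducts appear in plain bulk reactions. His totals would count that material, so the winner might not be the genome that copies itself better. He should run both designs with 8% (w/v) dextran 200,000 on each side of the membrane in every round, which suppresses the byproducts. At each transfer, he should quantify the full-length supercoiled band on 0.5% agarose and reseed at 50 pM. He should then rank the designs by the sum of log2(supercoiled output/input).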